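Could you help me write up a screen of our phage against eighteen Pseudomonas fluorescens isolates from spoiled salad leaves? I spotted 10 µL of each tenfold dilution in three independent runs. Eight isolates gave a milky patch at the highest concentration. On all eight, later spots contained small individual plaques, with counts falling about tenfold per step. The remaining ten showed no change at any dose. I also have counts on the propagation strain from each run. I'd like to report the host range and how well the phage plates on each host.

You can finish this with the counts you have. Milky patches need further work when they vanish on dilution without ever giving plaques. The plate then cannot separate replication from effects such as lysis from without, and you would measure titre change in broth. Your eight isolates all gave individual plaques that tracked the dilution, so replication is already demonstrated.

Start by choosing a dilution with well-separated plaques for each isolate. Calculate the titre as plaques divided by the product of 0.01 mL and the dilution, writing a millionfold dilution as 10^-6.

Next, divide that titre by the titre on the propagation strain from the same run. This is the efficiency of plating. Give the mean and spread across your three runs, and use full-plate overlays if the spot counts are too low for the precision you want.

Report a host range of 8 of 18 by plaque assay, note the small plaque size, and describe the other ten as showing no visible effect under your plating conditions.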